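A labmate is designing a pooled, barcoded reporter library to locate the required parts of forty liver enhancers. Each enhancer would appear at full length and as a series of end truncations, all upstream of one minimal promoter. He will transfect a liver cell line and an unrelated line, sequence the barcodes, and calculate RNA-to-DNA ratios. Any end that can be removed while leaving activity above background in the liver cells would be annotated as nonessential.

The library should include constant-length replacements before it goes for synthesis. A truncation removes sequence, creates a new junction and can shift the remainder toward the promoter. Activity that survives all this need not reflect how the complete enhancer operates, and reading barcodes does nothing to remove that ambiguity.

The precedent is a fluorescent reporter of the C. elegans twk-16 enhancer. Its core is weakly and broadly active, although substituting its flanks leaves no expression. An above-background rule would wrongly discard those flanks. One worm enhancer can't tell us how often to expect this in liver cells, but the library can check it directly.

For each proposed core, he should add three full-length oligos with the upstream end, downstream end or both replaced, matching length and base composition. He should compare these and the core with the intact enhancer in each cell line separately, so that lost specificity has a chance to show, and disregard differences within replicate variation.

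He should reserve "nonessential in this reporter" for ends whose removal and replacement both preserve activity and specificity.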